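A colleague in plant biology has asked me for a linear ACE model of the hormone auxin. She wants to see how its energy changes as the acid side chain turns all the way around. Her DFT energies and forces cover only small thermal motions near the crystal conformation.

My reflex is to center the energies, especially as nothing reacts. But that would put dissociated atoms level with intact auxin, and her unexplored angles could plunge where they ought to rise. I'll calculate each element alone, in its ground spin state with her settings, and pin the one-body terms there. Then I'll fit forces and totals minus those atomic contributions, allowing no adjustable offset. Losing a little test accuracy is fine. This hasn't been widely tested, so I'll spot-check the full turn with DFT.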